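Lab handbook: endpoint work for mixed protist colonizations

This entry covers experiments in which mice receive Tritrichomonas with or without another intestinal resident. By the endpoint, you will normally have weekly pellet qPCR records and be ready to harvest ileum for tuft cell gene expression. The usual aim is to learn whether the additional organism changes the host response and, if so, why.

1. Save cecal contents from every mouse, because burden there can fall while pellet counts remain unchanged.
2. Quantify Tritrichomonas ribosomal DNA from about 150 mg, because cecal copies track ileal tuft transcripts.
3. Do not substitute ileal qPCR or cecal succinate. The former is unreliable, and the latter can stay high as responses weaken.
4. Graph expression against cecal copies before proposing suppression or metabolic change. A shared line favors burden, while a gap at equal burden suggests more.
5. Graph pellet counts too, because the evidence is limited and correlational and needs checking locally.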